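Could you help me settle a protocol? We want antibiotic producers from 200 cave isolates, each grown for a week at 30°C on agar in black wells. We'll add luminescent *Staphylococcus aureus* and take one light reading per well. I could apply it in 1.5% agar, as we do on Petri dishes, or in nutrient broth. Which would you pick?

Think about what lies between the compound and the cells that it must stop. Whenever an agent has to move through a solid, distant targets may escape it, and their escape gets mistaken for inactivity. Spectroscopists meet this when a signal-boosting chemical does nothing for fungal walls until the two are ground together, probably because it can't otherwise penetrate them.

On a Petri dish, a small clear zone is visible whatever grows around it. Your reader, however, pools the whole well. An overlay can be dead in the centre and still glow around the wall, apparently because hydrophobic antibiotics diffuse poorly in agar. You would lose those producers without seeing why.

Pick broth. Take the reporter at an OD600 of 0.4, bring it to 5 × 10^5 CFU/mL in nutrient broth, and give each well 100 µL. Expect about a tenth of the light that agar gives, but fewer wrong calls. Keep the plates humid at 30°C, and read at 24 and 48 hours. Ignore partial dimming, which competition alone can cause. Set the cutoff four standard deviations above the mean of your reporter-free blanks, and verify that known producers fall at or below it while nonproducers stay above.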